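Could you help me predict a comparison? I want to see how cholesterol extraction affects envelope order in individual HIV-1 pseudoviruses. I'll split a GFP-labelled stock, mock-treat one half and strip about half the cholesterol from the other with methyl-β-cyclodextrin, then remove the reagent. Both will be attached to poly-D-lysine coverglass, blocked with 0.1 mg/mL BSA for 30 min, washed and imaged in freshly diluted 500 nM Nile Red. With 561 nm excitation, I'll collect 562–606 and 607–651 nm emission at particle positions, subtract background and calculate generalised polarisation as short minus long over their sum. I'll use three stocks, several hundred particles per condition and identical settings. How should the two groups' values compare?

Nile Red reports the polarity and hydration of its surroundings. Removing cholesterol loosens envelope packing and admits water, shifting emission towards the longer channel. GFP is barely excited at 561 nm and should contribute little.

The dye also fluoresces when bound to BSA, so the coating could supply a signal unrelated to lipid order. To erase the comparison, that signal would have to dominate at particle positions after subtraction. The coating is thin, roughly uniform and common to both groups, whereas each envelope concentrates dye in roughly 10⁵ lipid molecules. Without envelope staining, GFP positions would look like the neighbouring glass and subtract to about zero. Distinct spots in both channels would therefore show that the signal comes from the particles. Residual background or dye bound to viral protein could compress the difference, but is unlikely to reverse it.

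Leftover cyclodextrin could sequester dye, but removal and subsequent washing make that negligible.

The cholesterol-depleted particles should have lower generalised polarisation than the mock-treated ones, consistent with less ordered envelopes. Individual values will probably overlap, but losing half the cholesterol should shift the distribution downwards in each stock. The absolute values and size of the shift will depend on the instrument.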